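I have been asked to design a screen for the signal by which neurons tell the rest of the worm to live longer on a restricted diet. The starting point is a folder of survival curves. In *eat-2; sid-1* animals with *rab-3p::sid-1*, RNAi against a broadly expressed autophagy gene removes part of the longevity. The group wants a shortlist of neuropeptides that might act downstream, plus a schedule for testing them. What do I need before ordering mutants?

A neuropeptide screen assumes that the knockdown mattered in neurons, and my only support for that is the promoter. But *rab-3* constructs can become active in the gut around the fifth day of adulthood, and this type of strain can respond to intestinal RNAi. That would cover most of these animals' lives. Losing autophagy in the gut alone can cost a diet-restricted worm roughly a tenth to a fifth of its lifespan, so I could be hunting a neuronal signal that does not exist.

Would a control without the transgene reassure me? It would not, because the transgene supplies the unwanted expression.

I'll first photograph a *rab-3* reporter on adult days 1, 5 and 10, and later if I can. Old guts glow on their own, so I need equally old nontransgenic worms beside it.

Pictures can miss enough SID-1 to support silencing. I'll therefore put our actual strain on *elt-2*, *bli-3* and *unc-112* RNAi to probe intestine, hypodermis and muscle, with RNAi-competent and unrescued worms for comparison.

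Those phenotypes mostly tell me about development, and my worry is old age. I must also cross in a fluorescent reporter, target it by RNAi, and measure its loss inside and outside neurons in aged adults.

The unrescued mutant goes through everything, including survival on the autophagy RNAi. Some gut silencing can persist without *sid-1*, so I need to see its lifespan stay unchanged.

Finally, I'll knock the gene down using *nhx-2p::rde-1* rescue in the *eat-2* background. If survival falls similarly, the intestine could account for our curves, though neurons might share the role. If verified knockdown does nothing, the screen looks better founded.

The leakage evidence rests on few lines, and nobody has shown that it changes lifespan. For now I'll write "required in transgene-expressing cells, which may be neurons, intestine or both," and postpone the order.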